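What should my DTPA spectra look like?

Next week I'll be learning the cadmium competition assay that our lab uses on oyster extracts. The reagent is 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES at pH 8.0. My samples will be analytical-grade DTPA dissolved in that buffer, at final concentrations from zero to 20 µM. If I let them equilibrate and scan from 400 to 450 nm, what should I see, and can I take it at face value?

Expect the 432 nm band to give way to one at 414 nm as DTPA takes cadmium from the dye. The lowest doses may do little because cadmium is in excess.

Oyster extracts need more care, since protein can shift the reagent's maximum and may obscure the released dye. That is why one would try SDS with them. Your tubes hold a small chelator in buffer and no protein at all, so that concern doesn't apply. Run the series without detergent, and read the rise at 414 nm over your zero sample as cadmium removal.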